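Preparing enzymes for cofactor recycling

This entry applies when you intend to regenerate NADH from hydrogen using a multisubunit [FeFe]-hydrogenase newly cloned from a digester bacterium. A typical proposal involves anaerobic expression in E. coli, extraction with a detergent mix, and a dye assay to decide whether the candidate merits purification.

1. Halve one pellet between detergent and sonication with 1 mM DTT and 2 mM FMN. B-PER nearly inactivates Caldanaerobacter HydABCD, so detergent alone could hide a good candidate.
2. Give both halves nitrogen-saturated buffers and argon. If detergent itself does the harm, gas protection won't suffice, but matching it keeps the comparison fair.
3. Measure hydrogen-dependent benzyl viologen reduction per milligram, using nitrogen controls to remove background.
4. Try fresh dithionite, resin permitting, as it seems to prolong some hydrogenases' activity.
5. Adopt sonication with its whole buffer if it clearly wins, and otherwise purify from detergent and reassay.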